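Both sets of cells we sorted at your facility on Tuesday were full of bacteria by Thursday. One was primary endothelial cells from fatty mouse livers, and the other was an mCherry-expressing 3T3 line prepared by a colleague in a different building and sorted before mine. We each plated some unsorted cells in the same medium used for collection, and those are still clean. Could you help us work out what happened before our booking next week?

The likeliest source is our sorter or something used alongside it, and I'm sorry you both lost cells. Two independent preparations were contaminated while unsorted cells in the same medium stayed clean, and the 3T3 cells went first, which argues against carryover from your livers.

Here is what we'll check, in order of likelihood:

1. The sheath tank, filter or lines may be contaminated. Before cleaning, we'll culture sheath stock, tank fluid and the stream. Growth only from the stream would place the source downstream of the tank.
2. The sample line may carry bacteria from an earlier user. We'll run sterile medium as a sample and compare it with the stream alone.
3. The chamber, holders or shared tubes may be responsible, so we'll sample those and contact Tuesday's other users.

We'll then run the full aseptic clean, replace the sheath filter and sample line, and autoclave the tank. A mock sort into antibiotic-free medium should stay clear for 72 hours before your booking. Otherwise, we'll arrange another instrument or date before you use any mice.

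Please tell us whether you shared tubes, strainers or buffer, and save any contaminated culture, sealed and refrigerated. Next week, bring fresh collection tubes and plate unsorted controls again. Gentamicin at 50 µg/mL for the first few days is reasonable extra insurance.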